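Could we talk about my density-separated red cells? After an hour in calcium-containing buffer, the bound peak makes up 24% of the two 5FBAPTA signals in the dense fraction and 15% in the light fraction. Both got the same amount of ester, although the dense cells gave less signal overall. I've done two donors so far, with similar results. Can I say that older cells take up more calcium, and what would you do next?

Not yet. The bound to free ratios, 0.32 and 0.18, suggest about 1.8 times higher free calcium in the dense cells, but uptake depends on the amount bound. If they contain only about 60% as much indicator, the same calcium entry would give your result. They may also have started higher. And two peaks miss some calcium complex, probably protein-bound, whose signal broadens into the baseline at room temperature. That share could differ between fractions.

First, go back to your spectra and compare absolute bound peak areas, corrected for cell number, scans and receiver gain. Use cell counts, since dense cells are smaller.

Next time, measure both fractions at 0, 30 and 60 minutes against a fluorine reference capillary, with full relaxation between scans. Adjust the ester to give similar indicator per cell, and include a calcium-free control. Wash in calcium-free saline and check the supernatant, because indicator escaping from fragile dense cells into calcium buffer appears entirely bound. For uptake, lyse by freezing and thawing, record at 37 °C, and also count the broad peak about 7.3 ppm downfield of free as bound. Include 10 mM glucose and 5 mM pyruvate during loading, since ester hydrolysis releases formaldehyde, which depletes ATP and weakens the calcium pump.

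A steeper rise in bound calcium per cell across five or six donors, analysed as pairs, would support greater net uptake in dense cells. To call them older, add an age marker such as the protein 4.1a to 4.1b ratio.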